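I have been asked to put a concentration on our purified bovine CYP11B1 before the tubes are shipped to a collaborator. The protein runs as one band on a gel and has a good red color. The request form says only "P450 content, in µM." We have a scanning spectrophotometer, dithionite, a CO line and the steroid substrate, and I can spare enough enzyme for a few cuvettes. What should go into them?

I should use 5 mM Cymal-5 instead of substrate before adding dithionite and CO. Dithionite reduces CYP11B1 only partly even with saturating steroid, so the ordinary difference assay reads low. I can't assume the detergent works across species, so I'll check absolute spectra for a peak near 448 nm with none at 392 or 420 nm. Then µM = (ΔA450 − ΔA490) × dilution / 0.091, for a 1 cm path. Otherwise, I'll saturate unreduced enzyme with 11-deoxycorticosterone, confirm a full spin shift, and use A393 × dilution / 0.096.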